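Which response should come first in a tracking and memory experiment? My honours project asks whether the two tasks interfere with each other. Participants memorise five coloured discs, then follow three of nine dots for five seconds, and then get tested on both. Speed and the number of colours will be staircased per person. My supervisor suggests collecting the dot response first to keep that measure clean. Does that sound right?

Reordering the answers isn't enough. Your colours still have to survive a whole tracking episode that participants may prioritise, so memory can take the hit while tracking appears untouched. Staircasing doesn't prevent this.

Instead, ring the targets while the colours are on screen. When movement stops, put up the dot probe and test colours together. Then reveal which one answer you want, chosen randomly. Score each task against blocks where it is performed alone with the same displays.

The evidence is modest, so see whether your individual participants show both costs.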